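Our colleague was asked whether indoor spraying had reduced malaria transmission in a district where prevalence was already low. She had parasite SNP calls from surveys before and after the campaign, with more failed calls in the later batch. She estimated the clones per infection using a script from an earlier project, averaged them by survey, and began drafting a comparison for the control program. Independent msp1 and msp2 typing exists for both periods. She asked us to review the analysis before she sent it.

Sent as it stands, the comparison could hide a real decline or suggest a rebound that never happened. The script runs THE REAL McCOIL's categorical method with maxCOI at 20. Where transmission is low, that much room can let entirely homozygous, single-clone infections be scored as highly complex. Samples with abundant missing or minor-allele calls are particularly susceptible, which puts the later survey at greater risk. Credible intervals may miss the truth too.

She should refit each survey with maxCOI equal to the largest clone number its msp typing credibly supports, and bring M0 inside that range. The rule should be identical for both surveys, even if the values differ.

She should then inspect the largest estimates alongside their heterozygous, missing and minor-allele fractions, and repeat the comparison under several caps and starting values. Only simulations back this remedy, and an overly strict cap could conceal real mixtures. Well-supported heterozygosity in samples at the cap justifies raising it, whereas soaring estimates in homozygous samples do not. If the trend changes between runs, the program should be told.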